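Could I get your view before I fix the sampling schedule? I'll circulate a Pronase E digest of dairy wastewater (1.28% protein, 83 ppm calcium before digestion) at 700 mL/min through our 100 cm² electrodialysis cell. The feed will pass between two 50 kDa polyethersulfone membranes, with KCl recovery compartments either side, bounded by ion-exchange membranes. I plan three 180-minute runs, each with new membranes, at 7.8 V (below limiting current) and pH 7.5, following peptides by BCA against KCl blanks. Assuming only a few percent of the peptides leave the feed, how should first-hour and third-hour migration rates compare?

My first expectation is that the rates will be about the same. Migration depends on peptide concentration, charge and the electric field. You are removing only a few percent of the peptides, holding the pH and applying a fixed voltage, so accumulation should be close to linear.

What could undo that is fouling. If a deposit built up on the ultrafiltration membranes, the third hour would be slower even with plenty of peptide left. But it would have to obstruct the pores substantially or add appreciable resistance to the stack within three hours. Pronase cuts proteins mostly into small peptides, far below a 50 kDa cut-off. There is also essentially no pressure-driven flow packing material against the membranes, and your circulation keeps sweeping their surfaces. Some peptide will adsorb to polyethersulfone, but that should happen mostly early and leave such large pores open.

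What about the minerals? Your 83 ppm calcium is only about 2 mM, and some will be bound to peptides. Heavy scaling is favoured by alkaline layers formed when water splits at the membranes, and staying below the limiting current largely avoids those. A pH of 7.5 is harmless to polyethersulfone, and new membranes mean that nothing accumulates between runs. I can't see enough fouling or damage here to change the comparison much.

For the schedule, sampling both recovery compartments at zero and every 30 minutes will give you good slopes. Convert the BCA concentrations to mass using the compartment volumes, allowing for samples withdrawn, and log current and conductivity as usual, since salt redistribution can shift the field somewhat.

The first reading holds. Expect similar rates in the first and third hours, perhaps slightly lower in the third, with roughly a third of the final yield arriving each hour.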